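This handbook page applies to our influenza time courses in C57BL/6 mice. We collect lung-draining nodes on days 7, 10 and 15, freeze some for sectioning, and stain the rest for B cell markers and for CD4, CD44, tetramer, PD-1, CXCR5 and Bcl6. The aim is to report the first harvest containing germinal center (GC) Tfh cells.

Priming yields PD-1^hi CXCR5^hi cells with middling Bcl6 before GCs exist. Levels in that gate climb steeply later, with B cell-dependent differentiation.

1. Fix gates across harvests, so populations stay comparable.
2. Record Bcl6 mean intensity, because both stages score positive.
3. Count GC B cells and image GL7+ IgD-negative areas, because T cell markers cannot establish that GCs exist.
4. Report the first harvest with both GCs and high-gate Bcl6 clearly above intermediate PD-1+ CXCR5+ cells, since early cells only match them.
5. Verify the climb yourself, because results vary among laboratories.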